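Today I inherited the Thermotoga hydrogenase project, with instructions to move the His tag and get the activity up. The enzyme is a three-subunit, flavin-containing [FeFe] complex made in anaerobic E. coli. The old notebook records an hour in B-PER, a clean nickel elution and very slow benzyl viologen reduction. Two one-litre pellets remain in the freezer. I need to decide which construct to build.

Before ordering primers, I should ask whether this construct ever had a fair test. Every preparation went through detergent, which can cost a complex well over nine-tenths of its activity while leaving it purifiable. A new tag would face the same treatment.

I'll sonicate one pellet first. Aeration worries me, but nitrogen-saturated buffers and argon over the pellet, suspension and extract should be enough.

I need 10 mL of 50 mM Tris-HCl, pH 7.5, with 150 mM NaCl, 25 mM imidazole, 1 mM DTT, 2 mM FMN, lysozyme and DNase I. I mustn't skip the DTT or FMN, since oxidation or flavin loss might be the real culprit.

I'll use 20% amplitude in 5-second bursts with equal rests, staying below 10 °C. Three to five minutes of pulses is an untested guess, so I'll stop when protein release levels off. Then I'll spin, purify promptly and assay extract and eluate per milligram.

The precedent is only one enzyme, so my assay decides whether cloning resumes. Afterwards I'll try buffers with and without fresh dithionite, resin permitting.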